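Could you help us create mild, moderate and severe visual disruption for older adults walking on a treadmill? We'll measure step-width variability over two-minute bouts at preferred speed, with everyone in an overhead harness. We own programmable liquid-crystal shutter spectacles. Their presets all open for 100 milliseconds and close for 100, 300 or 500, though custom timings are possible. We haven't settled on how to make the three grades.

Falls are the first concern most people would raise, and your harness provides for those. I would look harder at what separates one preset from the next. Stretching just one phase of a repeating cycle changes both its share of the time and the repetition rate. If the body responds to each, a series that looks steadily stronger may have no steady effect.

Your presets block 50%, 75% and 83% of the time, at 5, 2.5 and about 1.7 Hz. Your "severe" condition would therefore have the slowest flicker. Should variability come out flat, you might conclude that older walkers tolerate extra visual loss, when a second change had concealed its cost.

Strobe goggles timed this way don't deliver an ordered dose in single-leg stance on a firm floor. Healthy young adults reach a plateau by about half occlusion, and those with chronic ankle instability may sway more at the faster setting. Flicker is one proposed reason, and switching to other senses is another. For older people walking, this is only grounds for suspicion.

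Use the custom timings to hold the cycle at 200 milliseconds, closing for 50, 100 or 150. That gives 25%, 50% and 75% occlusion, all at 5 Hz. Pilot these in counterbalanced order against continuously clear lenses, and add 250 milliseconds open with 250 closed to see whether rate matters at equal occlusion. Call the conditions mild, moderate and severe only if variability actually rises in that order.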